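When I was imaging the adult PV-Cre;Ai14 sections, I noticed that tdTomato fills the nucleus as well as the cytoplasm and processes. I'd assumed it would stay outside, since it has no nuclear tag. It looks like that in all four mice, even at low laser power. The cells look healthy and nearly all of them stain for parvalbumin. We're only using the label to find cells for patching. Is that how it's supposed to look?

Yes, that's exactly how Ai14 should look. Its tdTomato is an untargeted, soluble protein, and it routinely fills the nucleus along with the soma, dendrites and axon. A protein doesn't need a nuclear tag to get in. At about 54 kDa, tdTomato can diffuse slowly through nuclear pores, and it has no export signal or membrane anchor to keep it out.

With healthy cells and nearly all of them staining for parvalbumin, you can go ahead and patch. The bright axonal mesh can make somata harder to pick out in thick slices, so find your cell with brief, dim fluorescence, then switch to IR-DIC to judge its health and make the approach.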